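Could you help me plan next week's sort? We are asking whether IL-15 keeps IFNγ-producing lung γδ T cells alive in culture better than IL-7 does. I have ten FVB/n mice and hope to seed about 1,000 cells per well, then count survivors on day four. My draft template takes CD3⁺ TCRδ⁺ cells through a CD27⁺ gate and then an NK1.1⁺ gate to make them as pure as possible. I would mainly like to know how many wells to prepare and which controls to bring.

Remove the final gate before counting wells. NK1.1 accompanies the CD27⁺, IFNγ-biased subset in C57BL/6J, but in your strain it preferentially marks CD27⁻, IL-17-biased cells, particularly the abundant lung Vγ6⁺ population. Requiring it throws away wanted cells and may concentrate any Vγ6⁺ cells that slip through.

Ten lungs should provide around 50,000 γδ cells. Only a minority will be CD27⁺, so plan a handful of wells per cytokine at most until you know your yield.

Sort live, single CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ lymphocytes across the full NK1.1 range. Bring a fluorescence-minus-one control for CD27, and keep the negative fraction as your IL-17-biased control. Add PD-1 to verify that CD3-bright, PD-1-high cells, the likely Vγ6⁺ contaminants, are rare.

The strain evidence is still thin, so first examine NK1.1 versus CD27, ideally next to C57BL/6J lung. Because CD27 only enriches, stain spare cells from both fractions for IFNγ and IL-17A after three hours of PMA, ionomycin and brefeldin A. Whether NK1.1 predicts secretion within FVB/n CD27⁺ cells remains unknown.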